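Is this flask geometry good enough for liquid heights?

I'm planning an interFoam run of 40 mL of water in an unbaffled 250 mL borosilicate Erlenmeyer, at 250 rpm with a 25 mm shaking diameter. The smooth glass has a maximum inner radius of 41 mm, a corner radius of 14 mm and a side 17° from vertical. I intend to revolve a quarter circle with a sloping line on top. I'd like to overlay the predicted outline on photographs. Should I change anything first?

Yes, change where the circle ends. Your quarter circle finishes pointing straight up, and the line then breaks away by 17°. For exactly your flask size, fill and shaking, that corner makes OpenFOAM put the crest and tail too low, with the worst point off by about 15 mm. You also get a shoulder that the real liquid lacks, even though the overall position looks fine. Whether the corner deflects the flow or acts numerically is unsettled, but the cure is the same.

Make the line tangent to the circle by extending the arc to 90° + α, which is 107° for you. With maximum radius R, corner radius r and side angle α, the join goes at:

Height = r(1 + sin α) = 18.1 mm.

Radius = R − r(1 − cos α) = 40.4 mm.

That gets rid of the shoulder and most of the height error. Expect a small tail mismatch and perhaps a few millimetres at the crest. Anything larger calls for a look at your sampling distance, wall mesh and actual flask dimensions. Redraw the sketch with the 107° arc before you mesh.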